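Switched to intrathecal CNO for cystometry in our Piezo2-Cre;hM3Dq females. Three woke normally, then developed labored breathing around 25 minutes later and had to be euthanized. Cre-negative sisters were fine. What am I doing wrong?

Most likely your technique is fine. Females of this cross can develop fatal breathing difficulty at CNO doses that males tolerate, even intrathecally, and no safe, effective dose is established. The receptor is present in vagal airway afferents, proprioceptors and anything that expressed Piezo2 during development. Cre-negative sisters don't express it, so neither they nor males can establish a safe dose. Stop dosing this cross and review the cases with your vet before resuming.

The mechanism is uncertain, and I'd consider three explanations, in this order:

- CNO is escaping the lumbosacral region and activating lung afferents, which fits the delay. Recheck the concentration and keep future intrathecal injections slow and within 5 µL including flush, but don't expect that to protect these females. Even about 0.01 mg/kg systemically is borderline for them.
- Activation of thoracic afferents or recombined spinal cells is disrupting the respiratory muscles. Rigidity or spasms beforehand would favor this, and the fix is more restricted expression.
- Residual anesthetic or opioid is adding to the effect. Normal waking and healthy sisters make this a contributor at most, but review the drug records.

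The quickest checks need no further CNO. Look for the receptor's tag in nodose, jugular and upper thoracic ganglia, brainstem, cord and lung from any saved tissue or an undosed carrier, and ask for a necropsy for pulmonary edema. Inject dye at your usual volume and rate in a terminally anesthetized mouse to see how far it travels, remembering that this won't reveal systemic absorption.

For the next attempt, I'd inject AAV9-hSyn-DIO-hM3Dq-mCherry into the bladder wall of adult Piezo2-Cre mice without the DREADD allele. Wait about four weeks, confirm L6 and S1 labeling with little nodose expression, and start at 0.1 to 0.3 mg/kg CNO intraperitoneally. Keep mCherry-only controls, and include males for comparison. Restricting expression to colonic afferents spares breathing, but females may show little sensitization, and both points need checking for the bladder.

If you must use the cross, use males. Low-dose intravesical CNO can be piloted under terminal urethane anesthesia, although Piezo2-positive urothelium becomes a confound, and possible absorption means it can't be assumed safe for females. Either way, dose one animal at a time with pulse oximetry and agreed stopping criteria, because you can't quickly reverse the activation.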